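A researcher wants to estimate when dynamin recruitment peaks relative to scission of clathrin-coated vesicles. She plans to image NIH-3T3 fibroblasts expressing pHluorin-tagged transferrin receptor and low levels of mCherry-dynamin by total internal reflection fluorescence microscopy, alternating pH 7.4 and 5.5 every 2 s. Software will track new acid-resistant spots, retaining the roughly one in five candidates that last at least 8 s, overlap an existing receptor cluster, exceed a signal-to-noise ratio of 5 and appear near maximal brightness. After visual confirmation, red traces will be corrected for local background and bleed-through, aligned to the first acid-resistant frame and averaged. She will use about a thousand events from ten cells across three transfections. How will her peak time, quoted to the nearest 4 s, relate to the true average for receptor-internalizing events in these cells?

Discarding four candidates in five raises the possibility that the retained events are unrepresentative. The filters favour bright, cargo-rich vesicles that linger near the membrane and acidify slowly. However, many rejected candidates will be noise, tracking errors or passing endosomes, and every criterion uses the receptor channel without reference to dynamin timing. To move the peak by a whole 4 s step, the excluded real events would need dynamin to peak several seconds earlier or later relative to their own scission. That is unlikely, because dynamin acts directly in severing the neck, whereas cargo load and subsequent movement have little bearing on that step. Selection could affect the amplitude or tails of the trace more readily than its peak position.

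The time origin also deserves attention. A vesicle is visible in acid only if it sealed while the buffer was at pH 7.4, so the first resistant frame follows scission by roughly 1–3 s, depending on when images are taken within each phase. Vesicles sealing in acid remain dark, but pits are not synchronized to the perfusion, so their omission should introduce little bias. The detection lag does not average away, although it is smaller than the sampling interval.

Her peak should therefore match the true average for receptor-internalizing events to within the quoted 4 s resolution. It will probably fall at 0 or −4 s relative to the first acid-resistant frame, consistent with dynamin peaking at or just before scission. She should state that zero denotes first detection.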